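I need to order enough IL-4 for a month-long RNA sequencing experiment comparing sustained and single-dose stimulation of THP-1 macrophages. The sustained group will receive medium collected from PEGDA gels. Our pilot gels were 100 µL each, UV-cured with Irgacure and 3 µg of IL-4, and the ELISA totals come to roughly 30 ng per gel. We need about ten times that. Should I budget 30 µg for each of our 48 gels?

Switch to loading the gels after curing, and base your order on a fresh pilot. Recovering only 1% suggests that radicals damaged or immobilised most of your IL-4. That loss need not scale proportionally, so tenfold loading gives an unpredictable dose, and your sequencing could end up describing failed delivery.

Prepare cytokine-free gels from 10% PEGDA (4 kDa) plus 5% 3-sulfopropyl acrylate potassium salt, which slows IL-4 release electrostatically. After curing, allow five days of PBS washing, sterilise, and rinse three times. Then give each gel 24 hours at 37 °C in 500 µL of IL-4 at 2 µg/mL. That starting condition uses 1 µg per gel, or 48 µg before pilots, controls and the single-dose group.

Run several gels for the full month on your intended feeding schedule. Check that every collection meets the cells' requirement, and raise the soak concentration if necessary. Before committing to sequencing, compare CCL18 and CCL22 induction by late samples, concentration-matched fresh IL-4 and blank-gel medium. Order according to the soak that passes both checks.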